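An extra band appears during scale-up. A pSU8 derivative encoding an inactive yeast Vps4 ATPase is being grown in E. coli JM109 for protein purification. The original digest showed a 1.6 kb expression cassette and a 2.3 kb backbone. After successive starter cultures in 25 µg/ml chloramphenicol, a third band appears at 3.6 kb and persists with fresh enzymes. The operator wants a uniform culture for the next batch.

The usual first response is to restreak on more chloramphenicol, but this may enrich the unwanted form. The pattern suggests that some backbones have gained the 1.3 kb element IS10, which JM109 can carry. Inserted just before cat, it probably improves resistance in burdened cells, and even 25 µg/ml can select it. The cassette itself still looks normal.

To confirm the cause, check that your enzymes do not cut IS10, then amplify across the cat promoter. Sequence the larger product, looking for IS10 with a flanking 9 bp duplication.

To recover, retransform with the original DNA and use about 10 µg/ml from the first plate through to the production flask. Increase this only enough to suppress untransformed JM109. Choose a clone showing just the two intended bands, omit unnecessary starters, and consider a verified IS10-free host.

Support for this dose is limited, so test it by passaging at 10 and 40 µg/ml, diluting 1:1000 daily for six days. Compare daily digests with the original DNA and a stable control plasmid.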